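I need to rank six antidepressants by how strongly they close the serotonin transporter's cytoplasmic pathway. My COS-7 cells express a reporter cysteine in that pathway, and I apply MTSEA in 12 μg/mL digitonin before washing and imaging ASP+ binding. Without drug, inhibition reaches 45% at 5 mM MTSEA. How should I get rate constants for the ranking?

First establish access, because 45% inhibition may reflect incomplete permeabilization, and your rates would then partly measure MTSEA entry. Repeat the MTSEA curve at digitonin doses from zero to beyond 25 μg/mL, normalizing each to its own detergent-only control. Adopt the lowest dose that maximizes inhibition while control membrane binding survives.

At that dose, include each antidepressant only during modification, then wash into a common buffer. Calculate k = ln(2)/(t × IC50), using seconds and molar units. Greater slowing relative to drug-free cells suggests a more closed pathway.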